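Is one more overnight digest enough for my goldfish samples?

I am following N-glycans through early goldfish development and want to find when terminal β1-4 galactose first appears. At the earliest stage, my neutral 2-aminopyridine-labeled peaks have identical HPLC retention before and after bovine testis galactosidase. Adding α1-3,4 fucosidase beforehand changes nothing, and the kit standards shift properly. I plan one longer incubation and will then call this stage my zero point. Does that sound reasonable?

Another unchanged trace would not establish a zero. Eggs of the related zebrafish contain glycans whose Lewis x galactose is topped by a second galactose in β1-4 linkage. That ending defeats both of your enzymes: the galactosidase leaves it attached, and the fucosidase cannot remove the fucose beneath it. Kit standards with galactose on GlcNAc do not test this. The evidence is qualitative and comes from zebrafish, so examine your goldfish material directly.

Spend the sample on LC-MS instead. Fit [M+H]+ to 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076, and flag hexoses exceeding three core mannoses plus one galactose per antenna. They might be mannose, so look for a Hex2HexNAc1dHex1 antenna fragment by MS/MS.

For linkage, find a β1-4-specific galactosidase that demonstrably cuts a known Galβ1-4Gal glycan. Follow it with fucosidase and then galactosidase again, beside inactive-enzyme controls. A capped antenna should lose 162, 146 and 162 Da in turn. Authentic standards or methylation analysis with NMR are alternatives. Until every peak is accounted for, report this stage as "resistant, unresolved."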